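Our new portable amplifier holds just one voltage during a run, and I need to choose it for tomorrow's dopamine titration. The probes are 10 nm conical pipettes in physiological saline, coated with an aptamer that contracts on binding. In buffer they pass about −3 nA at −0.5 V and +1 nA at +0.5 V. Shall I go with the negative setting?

Choose +0.5 V. Contraction packs the DNA's charge more tightly and probably slows ions within it. Both effects reduce your smaller current, whereas on the larger branch the denser charge raises the magnitude and roughly offsets the slowing.

Record a buffer baseline I0, then plot (I − I0)/I0 against dopamine concentration. Expect a fall of up to about a tenth. An expanding aptamer would give a rise. Cancellation can vary with the probe, so check a blank and a high standard at both polarities in separate runs.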